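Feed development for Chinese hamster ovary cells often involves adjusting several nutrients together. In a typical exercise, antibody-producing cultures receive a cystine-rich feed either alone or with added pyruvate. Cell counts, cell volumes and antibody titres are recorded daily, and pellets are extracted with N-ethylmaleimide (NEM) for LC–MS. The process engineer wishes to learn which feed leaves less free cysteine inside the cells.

Two pools must be distinguished. Some cysteine is free, and some is stored with pyruvate in a reversible adduct called 2MTDC. NEM empties both, even at low concentration. It thus measures total available cysteine and can make feeds with different free pools look alike.

The free pool is better judged from a reaction that does not reverse. Within cells, cysteine combines with dihydroxyacetone phosphate to give 1DC and with glyceraldehyde-3-phosphate to give 3GC. Wash a second pellet in cold saline, extract it in 80% methanol alone, and adjust for cell volume. Separate the conjugates by HILIC, detecting them at m/z 192.0336 in negative mode beside labelled standards. For each, calculate:

Fold change = (conjugate area ÷ standard area) with pyruvate ÷ (conjugate area ÷ standard area) without it.

Sequestration appears as reduced conjugates, increased 2MTDC in unspiked extract, and sustained Cys–NEM.

Because feeding can alter glycolysis and export, assay triose phosphates and spent medium too. Compare matching culture days, since the products accumulate. Support comes from cancer lines, so hamster cells need their own cystine titration.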